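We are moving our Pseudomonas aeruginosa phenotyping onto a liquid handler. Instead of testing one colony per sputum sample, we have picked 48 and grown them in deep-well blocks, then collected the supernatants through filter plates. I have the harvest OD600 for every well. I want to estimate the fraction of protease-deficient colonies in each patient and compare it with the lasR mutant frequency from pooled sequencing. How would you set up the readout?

Most people would start with hide powder azure as a single total protease readout and validate it on a reference strain and its lasR mutant. That check can pass while mutants from a patient's lineage still read as normal. Because colonies from one patient are often close relatives, you could miss nearly that patient's whole deficient population.

Have the robot dilute replicate filtrates to one OD600 equivalent and divide each between casein and elastin assays. Dispense 30 µL onto 6 mm disks on milk agar and measure clearing after 16 hours at 37°C. Shake another portion with Elastin-Congo Red at 37°C, spin it down and read the supernatant's A495.

Include blanks, heated filtrate, wild-type dilutions for calibration and clinical parent and mutant pairs. The supporting evidence is narrow, so confirm that those pairs separate in deep wells. Fix cutoffs between them before viewing the sequencing.

For each patient, divide the number of colonies low on both substrates by the number tested. Repeat split results and tally persistent ones separately.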